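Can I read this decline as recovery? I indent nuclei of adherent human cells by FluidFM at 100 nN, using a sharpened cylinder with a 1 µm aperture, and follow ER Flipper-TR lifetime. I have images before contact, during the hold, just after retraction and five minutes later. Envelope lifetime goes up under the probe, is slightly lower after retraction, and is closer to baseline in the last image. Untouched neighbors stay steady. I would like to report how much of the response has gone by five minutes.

Yes, the ordinary calculation suits your data.

Retraction becomes misleading when a pyramidal probe is pulled out of a deep nuclear indentation. Envelope and ER lifetimes can then climb above their indented values, probably because withdrawal stresses the cell again. Later images would reflect recovery from two disturbances.

You used a sharpened cylinder, which loads the cell more locally and leaves lifetime level or slightly lower on withdrawal. Your first image after retraction shows exactly that, so go ahead and treat retraction as unloading.

For each cell, take the long lifetime component at the envelope and calculate:

Fraction recovered = (last value in contact − value at five minutes) / (last value in contact − baseline).

Zero means that none of the response has gone, and one means a full return to baseline. Plot the individual cells, report their average with its uncertainty, and show the untouched neighbors' lifetimes alongside. Give the changes in nanoseconds too, because the fraction becomes noisy when the initial response is small. Your probe and protocol can stay as they are.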